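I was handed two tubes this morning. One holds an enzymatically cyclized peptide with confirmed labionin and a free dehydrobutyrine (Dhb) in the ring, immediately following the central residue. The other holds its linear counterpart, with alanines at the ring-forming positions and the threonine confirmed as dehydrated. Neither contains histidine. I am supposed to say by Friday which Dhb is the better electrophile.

My instinct says the quaternary carbon blocks attack, but that could reverse the true ranking. Linear Dhb is sluggish, and labionin can activate its neighbor, probably through distortion. Evidence beyond one scaffold is lacking, so I'll measure both.

I'll give 10 µM peptide 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C, then calculate adduct/(adduct + unreacted) for the +78.01 Da species at one and five hours. I expect the ring mostly converted by then and the linear peptide essentially untouched. Heavy labeling wouldn't mean cyclization had failed.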